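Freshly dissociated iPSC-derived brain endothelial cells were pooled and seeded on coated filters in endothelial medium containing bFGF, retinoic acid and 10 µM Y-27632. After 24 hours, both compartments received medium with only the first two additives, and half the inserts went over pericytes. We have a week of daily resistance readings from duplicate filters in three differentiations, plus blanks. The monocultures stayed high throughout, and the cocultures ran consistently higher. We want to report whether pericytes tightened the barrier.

Resistance across a filter reflects both how well the cells settled and what later tightened the sheet. When these cells are replated without ROCK inhibitor, monocultures can lose about half their resistance, and pericytes can appear beneficial simply by restoring it. Here every filter had Y-27632 for the first day, so the ordinary comparison is right.

1. Calculate TEER = (resistance − blank resistance) × filter area. This removes the contribution of membrane and medium and gives Ω·cm².
2. Average the duplicate filters for each day, because the differentiation is the independent replicate.
3. Report each group's absolute peak, so readers can see the strength of the control.
4. Divide each time course by its own differentiation's monoculture peak, because batches vary in overall tightness.
5. Compare coculture with monoculture within each differentiation, and give the mean difference with its uncertainty, since three replicates allow only a rough estimate.

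A consistent gain above this high, stable control supports further tightening by pericytes. Report it as an effect on the paracellular barrier, since resistance does not measure transcytosis.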